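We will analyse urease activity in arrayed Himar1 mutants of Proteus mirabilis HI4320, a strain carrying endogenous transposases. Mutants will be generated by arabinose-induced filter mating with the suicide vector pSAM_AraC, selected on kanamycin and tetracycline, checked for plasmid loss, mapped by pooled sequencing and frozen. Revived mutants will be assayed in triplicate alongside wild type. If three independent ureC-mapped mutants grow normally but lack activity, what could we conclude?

I follow the transposon from the donor into a chromosomal TA site. Once the suicide plasmid is lost, the Himar1 transposase goes with it. Could the host's transposases move the insertion during growth or revival? They would need to recognise mariner ends, and bacterial insertion-sequence enzymes recognise their own. Movement would also have to affect most cells in each culture, so I dismiss this.

Next, pooled sequencing assigns each insertion to a well. A wrong assignment or second mutation could explain one isolate, but hardly three independent ones with the same expected phenotype. Junction PCR on the revived stocks would easily confirm them.

Finally, the insertion interrupts the catalytic subunit and may also reduce expression of the downstream accessory genes, ureEFG. That polarity limits gene-specific proof, but an enzyme lacking intact UreC would be inactive regardless. Normal growth argues against too few or sick cells explaining the missing activity.

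With wild type active under the same urea-induced conditions, I would conclude that disrupting ureC abolishes urease activity, and that urease is dispensable for growth in this medium. Complementation would formally separate loss of UreC from downstream effects.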